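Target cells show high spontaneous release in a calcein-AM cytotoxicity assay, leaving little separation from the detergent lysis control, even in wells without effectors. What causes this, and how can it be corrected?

The usual cause is dye leaking from stressed or overloaded targets during a long incubation. Use log-phase cells above 95% viability, titrate calcein-AM from 1 to 10 µM for 30 minutes, and shorten the assay to two or three hours. Some lines actively export calcein, which 1 to 2.5 mM probenecid can reduce, though check that killing is unaffected.

A target-only time course separates leakage from carryover. High supernatant signal at time zero calls for three washes, with a 30-minute rest before the last. Subtract a medium blank, and confirm that 1 to 2% Triton X-100 lyses completely without saturating the reader.

Aim for spontaneous release below 30% of maximum. If the line stays leaky, switch to a flow or luciferase killing assay.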